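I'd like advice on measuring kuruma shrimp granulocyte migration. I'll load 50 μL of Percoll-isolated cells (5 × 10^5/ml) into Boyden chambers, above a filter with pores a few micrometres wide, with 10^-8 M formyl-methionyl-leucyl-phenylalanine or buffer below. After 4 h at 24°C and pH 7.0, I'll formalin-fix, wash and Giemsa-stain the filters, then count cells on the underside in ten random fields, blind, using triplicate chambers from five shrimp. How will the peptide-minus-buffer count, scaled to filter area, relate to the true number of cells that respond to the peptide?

You load about 25,000 cells per chamber, but count only those that have crossed completely and are still attached after washing. A cell can respond to the peptide and still be on top or inside the filter at four hours, particularly when it must squeeze a granule-filled body through a narrow pore. Others may cross and then drop off. Subtracting the buffer count does not restore these cells, and it also removes responders that would have crossed anyway. Blinding and replication improve the count's reliability, but leave these omissions intact.

Counting cells in the lower well and within the filter, with a short time course, would show how much migration you miss. Adding chambers with equal peptide on both sides would show whether the excess reflects directed movement or faster random movement.

Your scaled difference will therefore most likely underestimate the number of responding cells, possibly by a large factor. Report it as net peptide-induced migration to the underside at four hours, and use it as a comparative index.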